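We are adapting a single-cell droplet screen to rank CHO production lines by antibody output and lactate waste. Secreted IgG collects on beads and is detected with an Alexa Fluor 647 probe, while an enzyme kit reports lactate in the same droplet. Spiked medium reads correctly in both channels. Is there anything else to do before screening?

Run each line alive with and without the kit. Mouse B cells can destroy this dye's fluorescence when a lactate kit is present, which spiked medium cannot reveal. Whether CHO cells do so needs testing.

Before calculating secretion, score whole-droplet loss as 100 × (first intensity − lowest later intensity) / first intensity, since bead ratios can mask fading. Flag values exceeding the median plus three standard deviations of occupied, kit-free droplets. Report that fraction and call its IgG unmeasurable. If it is large, rank antibody output from kit-free runs, because the remaining cells may be unrepresentative.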